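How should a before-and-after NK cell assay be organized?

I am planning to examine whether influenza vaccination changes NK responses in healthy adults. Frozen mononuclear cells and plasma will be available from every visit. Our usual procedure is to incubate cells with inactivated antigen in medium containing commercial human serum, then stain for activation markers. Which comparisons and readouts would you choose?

Run two comparisons, one that varies the cells and one that varies the plasma.

For the cells, read IFN-γ at baseline and two weeks. Divide a single serum lot, strip IgG from one part with protein G, and stimulate for 18 hours in 10% of either part. Define each response as percent positive with antigen minus percent positive without. The difference between visits within a medium estimates cellular change, while the difference between media estimates IgG's share. Report cytomegalovirus-positive donors separately, as their boost is small.

For the plasma, put each person's pre- and post-vaccination samples on identical baseline cells and read CD107a, one vaccine type at a time. Injection into muscle can produce a rise, whereas nasal vaccination is not expected to. Unexplained falls are possible too.

Your usual procedure could look falsely negative because pooled adult serum already drives CD107a and CD25, leaving both nearly flat across visits. CD25 reflects IgG and type I interferon, without detectable dependence on IL-2.

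Laboratories disagree, so verify that your IFN-γ survives depletion and drops with anti-IL-2 against an isotype control.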